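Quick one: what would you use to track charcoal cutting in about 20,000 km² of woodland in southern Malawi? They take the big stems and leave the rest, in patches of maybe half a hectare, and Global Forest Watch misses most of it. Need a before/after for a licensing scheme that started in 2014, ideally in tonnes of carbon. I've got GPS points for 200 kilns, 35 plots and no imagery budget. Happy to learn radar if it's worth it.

I'd use L-band radar, which is worth learning because it responds to the woody biomass being removed even where some canopy remains. JAXA's 25 m ALOS PALSAR annual mosaics are free in Earth Engine and cover 2007 to 2010 and 2015 onwards.

1. Convert the HV band to backscatter (dB = 20 log10(DN) − 83), doing any averaging in linear power. Mask steep slopes and wetlands, and check acquisition dates, because wet ground can look like extra biomass.

2. Normalise each year against undisturbed woodland, especially across the sensor change between 2010 and 2015. If change maps still show stripes along satellite paths, compare several year pairs to find the odd acquisitions and downweight them there. A soil moisture correction may not remove stripes, probably partly because JAXA has already adjusted the paths.

3. Regress plot carbon (about 0.47 of dry biomass) on HV from the nearest year. Your 35 plots should do if they span cleared to intact woodland and are ideally 0.5 ha or larger. Sensitivity fades above roughly 100 to 150 t/ha of biomass.

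4. Map drops that persist into the following year. Half a hectare is only eight pixels, so smooth no more than 3×3 and trust area totals over individual patches.

5. Tune the loss threshold on half the kilns, using a 50 m buffer, and test on the rest, with uncut woodland to measure false alarms. This needs rough kiln dates. Separate out farm clearance using Landsat or Google Earth history.

6. Compare annual carbon losses for 2007 to 2010 with those after 2015, in licensed areas and in unlicensed ones with similar starting biomass and road access. Bootstrap the plots and spatial blocks for intervals, and check whether cutting simply moved next door.

The main weakness is the gap from 2011 to 2014, just before the scheme began. Dry-season Landsat time series can help date cuts in those years, though they will miss lighter ones. Sentinel-1 and Sentinel-2 help with recent timing but offer no baseline.

Try one well-known district first. If the kiln sites don't stand out, estimate the cut area from a random sample of Google Earth imagery and multiply by carbon lost per hectare.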